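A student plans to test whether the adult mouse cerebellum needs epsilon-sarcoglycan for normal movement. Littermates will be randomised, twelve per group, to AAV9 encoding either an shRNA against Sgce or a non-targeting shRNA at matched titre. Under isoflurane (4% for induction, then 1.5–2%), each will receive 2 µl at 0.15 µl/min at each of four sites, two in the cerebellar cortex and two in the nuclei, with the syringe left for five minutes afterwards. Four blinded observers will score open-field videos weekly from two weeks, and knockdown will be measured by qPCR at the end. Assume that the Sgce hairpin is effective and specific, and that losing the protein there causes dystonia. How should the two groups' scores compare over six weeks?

Let's follow what each mouse receives besides the knockdown. We put 8 µl into a cerebellum of roughly 50–60 µl, so needle damage and pressure could disturb movement by themselves. But each injection takes about thirteen minutes, the four sites spread the load, and the five-minute wait limits reflux. The buffer disperses, and the effects of swelling and a couple of hours of isoflurane should largely be gone before we score at two weeks. To obscure our comparison, injury would have to cause lasting dystonia-like postures in many controls, whereas brief unsteadiness is much more likely.

We should also consider the vector, since capsid can provoke inflammation and abundant hairpin can crowd the microRNA machinery of Purkinje cells. Our controls get the same capsid dose and also express a hairpin, so that burden is broadly shared. It might raise baseline scores slightly, but with a specific Sgce hairpin it is unlikely to create or hide a clear difference.

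We therefore expect the Sgce group to score clearly higher for dystonia. Abnormal postures and movements should emerge at roughly two to three weeks, as expression builds and existing protein turns over, then strengthen or plateau through week six. Controls should stay near normal, and qPCR should confirm lower Sgce mRNA in the affected group.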